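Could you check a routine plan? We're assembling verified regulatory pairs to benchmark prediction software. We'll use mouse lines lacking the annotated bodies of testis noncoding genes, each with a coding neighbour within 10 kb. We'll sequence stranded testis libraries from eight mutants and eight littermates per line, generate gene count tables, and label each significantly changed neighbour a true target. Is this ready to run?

Most people would ask about replication, but eight per genotype is respectable.

What troubles me is that each mutant stands for the absence of exactly one function. Functions rely on common parts, so a mutant often has additional defects that get booked to the intended one. Zymomonas bacteria lacking ATP synthase's catalytic portion seem a perfect blank for that enzyme, yet they also make ATP poorly by other routes, and nobody knows why.

Your mutants may additionally fail to stop transcription. Any resulting count changes would enter the benchmark as true targets, penalising software that correctly rejects them. How often this happens is unknown.

Add one stage first. A deletion can take out transcript ends on both strands while leaving unannotated starts, producing new RNAs that reach even divergent neighbours. For every line, view uniquely mapped coverage by strand, in both genotypes, through both flanking genes. Where mutant signal bridges the gap, assemble the reads de novo and confirm the transcript by strand-specific RT-PCR. Label those pairs unresolved, and keep them out of your true targets.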